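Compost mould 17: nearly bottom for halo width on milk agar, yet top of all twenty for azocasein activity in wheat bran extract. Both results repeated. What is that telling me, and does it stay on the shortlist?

Keep it on the shortlist, and near the top if your aim is enzyme production on bran or a similar solid substrate. The two tests measure different things. A halo reflects secretion, diffusion and colony spread on one medium, whereas azocasein measures the activity you can actually extract.

The likeliest explanation is that 17 makes much more protease on bran. Solid bran culture suits many moulds, while milk agar can repress production, particularly if the base contains glucose or peptone. Next, it may simply spread fast enough to cover its own clearing, which gives a narrow halo even from a good producer. The third possibility is pH, since an alkaline protease can look excellent in assay buffer at pH 8 or 9 and modest on a nearly neutral plate.

Look underneath the colony first. A large colony over fully cleared agar means that halo width has undersold it. In that case, try regrowing it and a few other isolates for about three days, less if free agar is running out, then holding all the plates at 4 °C for seven days. Secreted enzyme keeps digesting slowly and can clear beyond the halted colony. This only works if 17 stops spreading in the cold, so mark its edge first.

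Then put 50 µL of filter-sterilised bran extract into wells in milk agar, alongside boiled extract and extracts from two isolates with wide halos, and incubate overnight at 30 °C. A strong zone from 17 shows that its enzyme works in the plate, so the difference lies in production or growth habit. A weak zone points to pH or poor diffusion, and running azocasein at both the plate pH and your usual pH will help separate those.

Before calling it the winner, make sure your repeats included separate bran cultures and a blank for each extract, with trichloroacetic acid added before the enzyme. Mould pigments can inflate the reading very reproducibly, and losing its lead after that correction is the main thing that would make me demote it.

For the final ranking, use three flasks per isolate, dilute the extracts into the linear range and compare activity per gram of dry bran at your intended working pH and temperature. If you dropped any isolates earlier on halo width alone, they deserve a bran test too.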